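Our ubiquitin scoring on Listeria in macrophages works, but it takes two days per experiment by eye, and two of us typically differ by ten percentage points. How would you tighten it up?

I would switch to automated measurement of ubiquitin intensity around each bacterium, with one fixed rule for calling positives. Your ten-point gap probably reflects different cutoffs for faint or partial coats, so first score about 100 bacteria independently, review the disagreements, and agree on example images.

- Acquire short z-stacks at 63x, about 0.3 to 0.5 microns apart, with fixed settings and no saturation. Choose fields without viewing ubiquitin.
- Segment on the bacterial channel in CellProfiler or Fiji, and exclude extracellular bacteria by staining them before permeabilization.
- Expand each mask by about 0.3 microns and, in its best focal plane, divide the mean ubiquitin signal by that of nearby cytoplasm.
- Set the cutoff from a negative control, such as the 99th percentile for an hly mutant, which stays in vacuoles. An actA mutant makes a good positive control.
- Validate against about 200 bacteria that you both score blind, then freeze the settings.

Aim for at least 200 bacteria per condition in each of three experiments, treating the experiment as the replicate. Save outline overlays, since merged bacteria and neighboring ubiquitin aggregates cause many of the errors.

If clumps defeat segmentation, try Omnipose or ilastik. If calls still need a human eye, have the pipeline export shuffled, blinded crops, which are much quicker to score. Expect a few days of setup, then an hour or two of checking per experiment.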